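Worms with GFP fused to their developmental protein LIN-28 look normal and make normal amounts of it. The fusion is slightly less active, however, so deletions that raise its level fail to delay development as they do in untagged animals. A modification that seems harmless in the parent can thus distort a comparison with mutants. We ask facility users to bear this in mind with requests like the following.

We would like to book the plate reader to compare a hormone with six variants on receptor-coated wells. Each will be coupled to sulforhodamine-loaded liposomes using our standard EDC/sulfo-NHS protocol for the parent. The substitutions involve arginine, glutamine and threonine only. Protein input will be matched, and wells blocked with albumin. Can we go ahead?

This plan assumes that an attachment suited to the parent stays neutral as the sequence changes, yet two alterations together can behave as neither does alone. Coupling takes the place of GFP, and the substitutions take the place of the deletions. In the worm a real defect disappears, whereas here a false one may appear, and an active hormone be written off.

We recommend changing the attachment first. Even with lysines untouched, EDC/sulfo-NHS coupling can leave a receptor-binding variant with no signal, probably because less couples or it faces the wrong way. The evidence comes from one protein family, but don't count on extra input to correct it.

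Give all seven proteins an identical Avi-tag away from the receptor-binding surface. Incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate for two hours at 30 °C. Remove free biotin thoroughly, confirm near-complete labelling by neutravidin gel shift, and compare equal molar loadings on a single batch of neutravidin liposomes.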